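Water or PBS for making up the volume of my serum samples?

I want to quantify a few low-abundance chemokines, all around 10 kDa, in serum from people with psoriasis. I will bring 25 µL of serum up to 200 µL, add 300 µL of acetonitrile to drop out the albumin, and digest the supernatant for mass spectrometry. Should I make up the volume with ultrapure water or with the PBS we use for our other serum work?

Best answer: Use water. Your volumes give a twentyfold overall dilution and 60% acetonitrile. With water, that removes about 95% of the major abundant proteins on average, while small, scarce markers as a group mostly stay dissolved. With PBS, the markers leave solution at lower acetonitrile percentages, so you can get a beautifully clear supernatant that has lost what you came for. Easing back to 50% leaves more abundant protein, since it precipitates mainly between 50% and 60%.

Mix your 25 µL of serum with 175 µL of water, then add the 300 µL of acetonitrile. Leave it for an hour at 20 °C, spin at 12,000 × g for 10 minutes, and keep the supernatant.

A particular chemokine may not follow the group, so first spike spare serum with each intact protein. Dry the supernatants and pellets, redissolve them in the same buffer, and measure every chemokine and albumin in both. Run PBS alongside if your lab wants to keep it, and stay with water unless PBS matches it on both recovery and albumin removal.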